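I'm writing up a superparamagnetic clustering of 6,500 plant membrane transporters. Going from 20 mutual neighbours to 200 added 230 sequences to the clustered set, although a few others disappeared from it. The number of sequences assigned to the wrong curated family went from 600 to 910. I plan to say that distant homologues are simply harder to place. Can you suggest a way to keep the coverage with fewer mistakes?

Your errors rose by 310, which 230 newcomers could not explain even if all were wrong. Previously clustered transporters must have deteriorated. Score shared, gained and lost sequences separately: the rise equals the shared change, plus gained errors, minus the lost sequences' former errors. Newcomers may prove mostly correct, though that is too thinly documented to assume. Then step through K=2, 6, 20, 64 and all neighbours. After each round, freeze the clusters that melt without subdividing, and carry forward only their most central members and the unassigned sequences. Later links then cannot disturb earlier placements.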